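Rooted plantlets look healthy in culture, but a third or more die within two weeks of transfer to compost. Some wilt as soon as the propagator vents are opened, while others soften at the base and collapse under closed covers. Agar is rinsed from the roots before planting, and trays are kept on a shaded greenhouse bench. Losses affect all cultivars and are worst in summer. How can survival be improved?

Wean the plantlets more gradually, in a cooler spot and a cleaner, better-drained mix, because you probably have two problems. Wilting on venting is water loss from culture leaves with thin cuticles and poorly closing stomata. Soft bases suggest damping-off, often from Pythium. Summer heat worsens both.

For the wilting, loosen culture lids three to five days before transfer. Keep propagators closed for the first three or four days, then open the vents in small steps over two to three weeks, starting in the evenings. Go back a step if leaves flag, and remove covers once new leaves are expanding.

For the rot, use disinfected cell trays and equal parts fresh peat or coir and perlite. Keep crowns above the surface, water with mains water and drain fully, aiming for humid air over barely moist compost. Remove collapsed plants daily.

Put a maximum-minimum thermometer under a cover, since even shaded propagators can exceed 35°C. Aim for 20 to 25°C, and wean summer batches indoors under lights if necessary.

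Compare one tray indoors with one on the bench to see how much heat contributes. If rot persists, have it diagnosed before choosing a fungicide, since Pythium and Rhizoctonia need different products. If wilting persists, ventilated fogging is the best fallback.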